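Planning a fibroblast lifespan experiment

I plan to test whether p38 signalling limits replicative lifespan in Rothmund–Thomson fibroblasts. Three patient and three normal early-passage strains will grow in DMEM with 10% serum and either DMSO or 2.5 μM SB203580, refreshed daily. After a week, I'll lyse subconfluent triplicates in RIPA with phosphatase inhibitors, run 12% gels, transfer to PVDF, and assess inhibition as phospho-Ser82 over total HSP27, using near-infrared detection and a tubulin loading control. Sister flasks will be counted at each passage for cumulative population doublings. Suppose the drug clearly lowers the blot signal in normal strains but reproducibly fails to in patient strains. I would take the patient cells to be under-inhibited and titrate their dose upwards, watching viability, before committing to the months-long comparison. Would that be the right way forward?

Raising the dose makes sense only if phospho-Ser82 reports p38 activity equally well in patient and normal cells. The blot itself gives little cause for concern. Phosphatase inhibitors preserve the modification, near-infrared detection offers a wide linear range, and dividing by total HSP27 allows for differences in abundance. Drug decay is also an unlikely explanation, since you refresh it daily and the same treatment works in normal strains.

The source of the phosphate is less secure. Although p38 drives Ser82 phosphorylation through MK2, other kinases, notably protein kinase D, can modify the same site. Patient cells with a genome maintenance defect may have a different balance of these inputs, particularly after a week of adapting to the drug. Their signal could then stay unchanged even with p38 fully inhibited. The same would happen if their basal p38-dependent signal were already near the detection floor. Neither total HSP27 nor tubulin corrects for this, and the response in normal strains does not validate the marker in patient strains. True under-inhibition, perhaps through greater drug efflux or stronger pathway activation, remains possible, but this blot cannot distinguish it.

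A mistaken escalation would be costly. As SB203580 approaches roughly 10 μM, effects on other kinases become more likely and can alter proliferation without killing cells. Viability would look acceptable while your lifespan comparison became confounded by different doses in the two groups.

I would therefore hold off on titration, and I am fairly confident that the risk of misreading this blot justifies one check first. In both groups, give cells maintained in DMSO or 2.5 μM drug a brief anisomycin challenge, keeping the drug present and including unstimulated wells, then blot for MK2 phosphorylation at Thr334 alongside HSP27. If the induced MK2 response is blocked comparably, keep 2.5 μM for all strains despite the persistent basal Ser82 signal. Only if that response escapes inhibition in patient cells would I take them to be under-inhibited and raise the dose.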